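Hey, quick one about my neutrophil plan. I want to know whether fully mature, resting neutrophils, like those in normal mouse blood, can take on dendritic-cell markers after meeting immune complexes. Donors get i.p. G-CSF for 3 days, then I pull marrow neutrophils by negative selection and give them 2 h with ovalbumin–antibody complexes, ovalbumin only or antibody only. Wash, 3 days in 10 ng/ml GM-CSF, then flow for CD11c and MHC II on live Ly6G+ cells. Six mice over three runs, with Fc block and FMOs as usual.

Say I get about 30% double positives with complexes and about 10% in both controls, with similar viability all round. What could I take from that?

Your three arms share the same donors and culture, so the rise from 10% to 30% is reasonably attributed to the complexes. The harder comparison is between the cells you tested and the mature, resting blood neutrophils you want to describe.

Three days of G-CSF expands granulopoiesis and sends mature neutrophils out of the marrow, leaving it enriched for recently produced, cytokine-exposed cells, including band forms and earlier stages. Negative selection generally keeps these, and Ly6G does not reliably separate them from mature cells. Immature neutrophils are particularly able to acquire CD11c and MHC II in GM-CSF, which probably contributes to your 10% background.

It is tempting to think this cancels because every arm gets G-CSF. It only cancels if maturity and priming add a fixed background, whereas they may determine which cells can respond to complexes at all. The extra 20 percentage points could come entirely from an immature fraction of a fifth, which is quite plausible in this marrow. An even smaller fraction could suffice, because younger cells survive three days better and the earliest can still divide. Similar viability across arms does not tell you which starting cells survived.

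So you could conclude that immune complexes increase dendritic-marker expression among Ly6G-positive cells from G-CSF-treated marrow cultured in GM-CSF. You could not conclude that mature, resting neutrophils do this, although they might. To find out, run the same arms on blood neutrophils from untreated mice, pooling donors if necessary, and confirm segmented nuclei and a Ly6G-high, CXCR2-positive, CD101-positive phenotype at the start. Sorted mature and immature marrow fractions, with and without donor G-CSF, would separate maturity from priming. Count double positives per cell plated as well as by percentage. A complex-dependent increase in the untreated blood cells would support your claim, with GM-CSF stated as part of the conditions.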